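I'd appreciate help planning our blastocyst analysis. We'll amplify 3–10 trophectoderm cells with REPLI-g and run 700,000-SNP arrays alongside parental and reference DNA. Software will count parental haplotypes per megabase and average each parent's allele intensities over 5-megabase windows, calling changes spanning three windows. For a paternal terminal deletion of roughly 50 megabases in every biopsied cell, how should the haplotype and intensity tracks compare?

The haplotype track asks whether a parent's distinguishing alleles are present, while the intensity track measures their signal. Where the father is AB and the mother AA, for example, a B allele in the embryo demonstrates a paternal contribution, and the reference assigns its phase. A deletion in every biopsied cell leaves no template for any such paternal allele. Counting should rest on these positive detections, since an AA call cannot distinguish a paternal A from no paternal copy.

REPLI-g amplification of a few cells causes allele dropout and uneven yield, which could imitate or blur a loss locally. However, 700,000 SNPs provide roughly 230 markers per megabase, or over 1,000 per intensity window, with a useful minority informative for each parent. Random dropout is very unlikely to remove only paternal alleles across 50 megabases. The deletion spans about ten windows, comfortably exceeding the three-window threshold even if a boundary or telomeric window performs poorly.

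The two tracks should therefore agree. From the breakpoint to the telomere, the paternal haplotype count should fall from one to zero, apart from scattered miscalls, and paternal-specific intensity should fall to near background. The maternal count should remain one, with intensity near its single-copy level, which distinguishes deletion from copy-neutral replacement by a second maternal copy. Both tracks should be normal proximal to the breakpoint. The haplotype track should locate the transition to within roughly one to a few megabases, while the intensity track will give a coarser edge, possibly with one intermediate 5-megabase window.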